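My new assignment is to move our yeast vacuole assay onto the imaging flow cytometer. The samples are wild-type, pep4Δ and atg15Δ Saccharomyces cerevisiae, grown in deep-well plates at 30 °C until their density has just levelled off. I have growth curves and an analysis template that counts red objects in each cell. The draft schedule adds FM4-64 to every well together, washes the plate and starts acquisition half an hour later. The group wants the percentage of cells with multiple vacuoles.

A quick run would count dye-filled endosomes as extra vacuoles, and collecting more events would only make that error look precise. FM4-64 enters from the cell surface, and these cultures are in early stationary phase, when its journey is slow. I should allow the wild type roughly 3 hours, since half an hour is a log-phase timing. Both deletions lag further and often still have dye at the surface or in spots by then, so one timer for the plate could create a false phenotype.

I will first pulse spare wells with 2 µM dye for 5 minutes and sample after 3, 4 and 5 hours, staining, washing and chasing in each culture's cell-free spent medium. In the image galleries I will tally rims versus surface or spotty fluorescence, checking against brightfield. Each strain gets its earliest reliable time, with pulses offset so that culture ages match at acquisition. Extra wild-type wells will get the longest chase.

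These timings rest on limited, qualitative evidence. If a mutant never labels cleanly, I will report the unfinished fraction and identify its vacuoles independently.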